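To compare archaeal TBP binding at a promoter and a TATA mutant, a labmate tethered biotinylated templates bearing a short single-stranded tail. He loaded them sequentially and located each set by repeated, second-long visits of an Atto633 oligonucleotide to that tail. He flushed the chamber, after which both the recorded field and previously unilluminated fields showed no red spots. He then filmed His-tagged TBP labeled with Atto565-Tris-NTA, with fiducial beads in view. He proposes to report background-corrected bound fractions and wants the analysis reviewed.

The usual first move is to count arrivals at mapped DNA positions and correct them using nearby empty positions. That is the right choice here.

It can fail when the locating dye stays on the template. A qualitative report indicates that Atto633 can attract Atto565-Tris-NTA, producing events at DNA positions that an empty-surface control misses. Bleaching leaves the dye's remnants in place, so such experiments call for a restriction site in the labeled primer and cleavage before protein is added.

Although he used that same dye pair, his Atto633 was on an oligonucleotide that dissociates within seconds, and he flushed it away. Even fields that had never been illuminated were dark, so bleaching does not explain its disappearance. The dye had physically left before TBP arrived, and digestion would add nothing.

He should finish as planned.

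1. Localize the repeated oligonucleotide visits, and assign each template to its sequence by loading order.
2. Discard positions too close together to distinguish.
3. Register the two color channels and correct drift with the beads, including any shift during flushing.
4. Set the colocalization radius from the measured offsets.
5. Select DNA-free positions in the same field, and score them with the same radius, intensity threshold, and observation time as the templates.
6. For each sequence, calculate the fraction f with at least one arrival. If the fraction at empty positions is b, and background arrivals are independent of binding, the corrected fraction is (f − b)/(1 − b).
7. Report both corrected fractions, along with the protein concentration, recording time, and variation between chambers.

If the promoter and mutant turn out to be similar, he should not blame the mapping dye. TBP can bind DNA outside a TATA box, and poor discrimination can be a real property of the protein under his conditions.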